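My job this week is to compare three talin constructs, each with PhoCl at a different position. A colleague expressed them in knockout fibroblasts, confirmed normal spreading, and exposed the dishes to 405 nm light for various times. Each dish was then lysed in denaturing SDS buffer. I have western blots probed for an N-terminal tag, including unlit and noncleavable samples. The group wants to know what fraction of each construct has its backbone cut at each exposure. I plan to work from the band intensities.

Quantifying the bands is standard, and its flaw appears when someone treats backbone cleavage as proof of mechanical release. Cut PhoCl can remain associated, and tension in a cell doesn't guarantee that it opens quickly. If we needed to unload talin within seconds, I would rebuild it around Zdk2 and slow-rebinding AsLOV2 V416L, then trigger it with low-intensity 458 nm pulses.

But these samples went into SDS, and the question concerns the backbone alone. Denaturation separates cleaved pieces whether or not they had parted in the cell. The blot therefore measures just what the group asked for, and I can use it as planned.

For each lane, I'll subtract background and calculate the cleaved fraction as fragment intensity divided by the sum of fragment and full-length intensities. Both species carry one tag. I'll use unsaturated images and check transfer, since full-length talin is large. The unlit lanes give baseline breakage, and the noncleavable lanes show any nonspecific damage. Then I'll plot the three curves against exposure and label the axis "fraction cleaved."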